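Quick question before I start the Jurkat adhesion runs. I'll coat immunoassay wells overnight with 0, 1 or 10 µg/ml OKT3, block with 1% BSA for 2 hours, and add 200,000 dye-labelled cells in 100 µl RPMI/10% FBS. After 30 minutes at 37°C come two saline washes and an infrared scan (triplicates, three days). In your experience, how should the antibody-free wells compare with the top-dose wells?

Let's work from what a cell meets at the bottom of each well. With no antibody, we have a suspension cell settling onto albumin, which gives it little to grip. At 10 µg/ml, we have a dense OKT3 coating that binds CD3 and triggers spreading within minutes. Thirty minutes at 37°C is enough for most cells to settle through 100 µl and attach.

Could the serum make our blank wells sticky? It does contain fibronectin and vitronectin, and Jurkats have fibronectin-binding integrins. To erase the contrast, though, those proteins would have to coat the plastic extensively in half an hour, after we have already blocked it for two hours. We might get a little background, but hardly enough to rival the antibody.

Could we be overloading the wells? Assuming a 96-well plate, we have about 0.32 cm² of surface, and 200,000 cells roughly 12 µm across cover around 0.23 cm². That is close to a monolayer, so crowding might flatten the top of the dose response, but it won't make the blanks retain cells.

Then we have the washes. Two gentle ones should remove most loose cells, although a jet aimed at the bottom can strip attached cells too. We can limit that by adding saline down the wall and checking a blank and a coated well under the microscope on the first day.

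So we should expect the antibody-free wells to be much dimmer than the 10 µg/ml wells. As a rough estimate, the blanks will keep a few percent to a tenth of the input, with the top dose at least several times higher. The 1 µg/ml wells should fall between them, though not necessarily halfway. We can run this as planned, reading the difference as OKT3-dependent adhesion, which includes both direct CD3 capture and the spreading it triggers.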